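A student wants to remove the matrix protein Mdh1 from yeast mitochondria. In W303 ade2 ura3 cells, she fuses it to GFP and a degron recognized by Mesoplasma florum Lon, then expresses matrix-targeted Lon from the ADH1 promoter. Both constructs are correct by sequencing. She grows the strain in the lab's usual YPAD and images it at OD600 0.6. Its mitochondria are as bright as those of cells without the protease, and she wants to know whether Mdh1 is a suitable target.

**1. Do these images show that Mdh1 resists degradation?**

They do not. In ade2 yeast, this protease degrades tagged proteins detectably only once adenine runs low and growth slows, even with a constitutive promoter. Her cells were growing exponentially in rich medium with added adenine, where a good target would also stay bright.

**2. How should she repeat the experiment?**

She should let the cells exhaust their adenine. The medium contains 0.67% yeast nitrogen base without amino acids, 2% glucose, 19 mg/L adenine, 380 mg/L leucine, 76 mg/L each of uracil and the other standard amino acids, and 7.6 mg/L para-aminobenzoic acid. She must not add more adenine to prevent reddening, since 50 mg/L blocks degradation.

She should inoculate a fresh colony into 5 mL in a 50 mL tube, shake at 30°C and 180 rpm, and harvest after 16–18 hours without diluting back.

For a defined start, she can instead grow cells with 50 mg/L adenine to OD600 1.2–1.5, save a sample, then wash and resuspend at about OD600 3 in medium with 1% glucose and 0–2 mg/L adenine. Loss should appear after 2–3 hours. She should plan to harvest at about 4 hours, sampling hourly to establish the timing for Mdh1.

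**3. What would make the new result convincing?**

Red cells indicate adenine depletion, but she needs to see a tagged GFP reporter fade before harvesting. She should compare protease-free and degron-free cultures collected at the same time, because untagged mitochondrial GFP brightens during induction. Vacuolar pigment fluoresces in the mCherry channel and should not be mistaken for a mitochondrial marker.

A parallel culture kept in high adenine checks the dependence, which rests mainly on W303 reporter imaging and has no known mechanism. Before studying function, she should move the protease into the place of the PIM1 coding sequence, which is gentler but less efficient, and include a protease-only control.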